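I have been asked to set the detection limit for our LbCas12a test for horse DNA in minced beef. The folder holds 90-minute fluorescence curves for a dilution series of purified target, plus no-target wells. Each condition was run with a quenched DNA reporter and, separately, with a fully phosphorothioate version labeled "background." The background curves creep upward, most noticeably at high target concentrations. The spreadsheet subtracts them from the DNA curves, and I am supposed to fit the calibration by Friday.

Before fitting, I need to know whether that subtraction removes only background. Activated LbCas12a can cut reporters made entirely with phosphorothioate or 2′-O-methyl, although more slowly than DNA. A rise that follows target concentration fits that explanation. Subtracting it would remove real signal, flatten my calibration and distort the limit.

I need a control with locked nucleic acid (LNA) at every nucleotide. A cheaper mixture of LNA and DNA would only delay cutting or move it to particular sites. Reports differ between laboratories, so I will verify the protection here.

1. I will order the fully LNA reporter with our usual dye and quencher.
2. I will activate 50 nM LbCas12a with 50 nM guide and 20 nM target at 37 °C.
3. I will follow the LNA, phosphorothioate and DNA reporters separately at 200 nM, with and without target, for longer than our 90 minutes.
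4. I will calculate each cleaved fraction as (F − F0)/(Fmax − F0). F is the reading with target, F0 is the same reporter without target, and Fmax is equimolar, fully digested DNA reporter with matching labels. The control must stay within noise of zero while DNA rises strongly. This also measures our phosphorothioate leak, for which I have no general rate to borrow.
5. I will repeat with 500 nM reporter, stop timed aliquots at 65 °C for 10 minutes, and run a 20 percent polyacrylamide, 8 M urea gel. I need a persistent full-length band with no shorter products.

Then I can rebuild the calibration, subtracting the DNA reporter's own no-target signal and using the verified control to check for any rise unrelated to cleavage. The limit will come from that slope and the scatter of the blanks. If we move to crude meat extracts, I will retest the control.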